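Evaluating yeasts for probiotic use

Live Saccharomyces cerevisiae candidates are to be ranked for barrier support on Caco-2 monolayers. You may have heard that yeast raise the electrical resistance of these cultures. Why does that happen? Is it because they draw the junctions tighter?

1. Expect resistance to climb for about six hours. The cause is unsettled: accumulated yeast may add resistance, or the epithelium may pass fewer ions.
2. Give no credit for that climb, because it also occurs while high-dose Candida albicans pulls junctions apart.
3. Follow apical Lucifer Yellow (1 mg/mL) into the basal compartment for seven hours or longer, since leaks emerge slowly.
4. Stain ZO-1 at two hours to catch injury that precedes leakage.
5. Advance candidates that keep ZO-1 continuous and let through no more dye than yeast-free controls.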